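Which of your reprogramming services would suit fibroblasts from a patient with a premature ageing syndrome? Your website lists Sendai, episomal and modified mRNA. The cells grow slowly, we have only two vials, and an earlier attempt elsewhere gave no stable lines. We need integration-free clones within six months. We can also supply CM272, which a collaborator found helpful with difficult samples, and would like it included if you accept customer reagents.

We recommend Sendai, without CM272. It needs only one transduction and relatively few cells. Episomal electroporation can kill many fragile cells, while mRNA requires repeated transfections that slow growers often tolerate poorly.

Adding CM272 to Sendai can leave you with no colonies at all. It inhibits G9a and DNMTs and induces interferon genes, which probably stop the RNA vector replicating. Pretreatment with washout cannot be assumed safe, and we would also avoid it with mRNA as a precaution. It can improve episomal yields, so please send your collaborator's vector, dose and timing.

We suggest this plan:

1. Thaw one vial at 5% oxygen, test for mycoplasma and save DNA, keeping the other vial in reserve.
2. Transduce 50,000 to 100,000 cells as soon as they are dividing, alongside a healthy control, since prolonged expansion invites senescence.
3. Add vitamin C at 50 µg/mL and allow up to six weeks for colonies.
4. Pick about twelve clones, freeze early, and check vector clearance from around passage 10, followed by karyotype, mutation and pluripotency.

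Six months is realistic, though tight if a repeat is needed. Our fallback would be episomal vectors with transient p53 suppression, which helps near-senescent cells but requires careful integration and genomic screening. Subject to reagent acceptance, half those wells could receive CM272 after transfection, starting at 200 nM for 48 hours, once we have checked that your cells keep dividing at that dose. Fresh blood is also worth obtaining if possible.

Please send the diagnosis, passage number and previous method, because telomere and DNA repair disorders can make lines unstable even after successful reprogramming.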